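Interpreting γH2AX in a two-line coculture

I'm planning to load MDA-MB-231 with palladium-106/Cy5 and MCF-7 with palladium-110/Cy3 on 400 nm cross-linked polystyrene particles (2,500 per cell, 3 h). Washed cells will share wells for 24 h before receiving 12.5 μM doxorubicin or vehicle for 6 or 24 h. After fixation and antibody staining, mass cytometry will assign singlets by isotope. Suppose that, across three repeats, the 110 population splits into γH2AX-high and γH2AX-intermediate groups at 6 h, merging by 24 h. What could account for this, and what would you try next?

The first thing to trace is whether everything in the 110 gate is really MCF-7. Palladium enters on particles, the free ones are mostly washed away, and the internalised ones stay largely in endolysosomes. Division dilutes them perhaps two- to fourfold, without changing the isotope. Some could reach neighbours through surface carryover, export or dying cells, but a recipient MDA-MB-231 would still hold its own 106 and appear double-positive. To create a second 110-only population, many cells would have to lose their own label and acquire the other. That is unlikely, particularly by 6 h, before much drug-induced death.

The γH2AX signal begins with doxorubicin entering nuclei and disturbing topoisomerase II. The resulting phosphorylation depends on replication, enzyme abundance and DNA content, so S and G2 cells generally signal more strongly than G1 cells. MCF-7 usually has a substantial G1 fraction, making two groups plausible. Fixation then preserves the mark, and uneven staining or remaining doublets are unlikely to produce a reproducible split in just one line at one time.

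What gets left behind matters more at 24 h. Badly damaged cells can detach and disappear during washes or gating. The groups could therefore merge because the intermediate cells catch up, or because the high cells are lost. Convergence at a high intensity with preserved cell numbers would favour catching up.

The likeliest explanation is a real, cell-cycle-dependent response within MCF-7, with continued exposure eventually bringing the slower cells to a similar level. I would pulse with IdU just before dosing, add cyclin B1, phospho-histone H3 and cleaved PARP to the panel, and sample at 2, 6, 12 and 24 h, collecting floating cells and taking absolute counts. I expect the high group to be enriched for IdU-positive and G2 cells. Adding EpCAM would cheaply confirm that both groups are MCF-7.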